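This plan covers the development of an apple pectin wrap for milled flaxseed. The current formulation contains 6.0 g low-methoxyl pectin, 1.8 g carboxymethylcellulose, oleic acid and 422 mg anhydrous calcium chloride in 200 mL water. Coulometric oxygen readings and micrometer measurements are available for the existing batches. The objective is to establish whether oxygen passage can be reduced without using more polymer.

The primary factor will be the calcium counter-ion, with calcium fixed at 3.8 mmol. Batches will receive either the current chloride, 708 mg anhydrous propionate or 669 mg acetate monohydrate.

Varying only the chloride dose would keep every formulation acidic. That salt brings the casting solution close to pH 3.5, where about half of pectin's carboxyls are protonated. The two weakly basic salts should give pH 4.4–4.8 and a tighter oxygen barrier, probably through additional calcium bridges.

We will record each cooled solution's pH and estimate ionization as 1/(1 + 10^(3.5 − pH)). Independent replicate batches will be dried identically and tested at 25 °C and the expected storage humidity. The primary outcome will be permeance multiplied by thickness, reported as a ratio to chloride with a confidence interval and with batch as the unit of replication.

Because outside evidence is mixed, adoption will require a reduction in our own films. Propionate will be preferred in a tie, since it also inhibits mold. Salt and pH change together here, so this design cannot prove the mechanism.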